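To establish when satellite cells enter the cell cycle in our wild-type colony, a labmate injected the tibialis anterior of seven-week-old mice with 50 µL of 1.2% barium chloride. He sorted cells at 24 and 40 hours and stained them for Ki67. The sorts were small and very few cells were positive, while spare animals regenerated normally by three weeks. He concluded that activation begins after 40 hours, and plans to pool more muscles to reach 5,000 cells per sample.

The injection may have produced both the small sorts and the late start. At 50 µL, barium chloride destroys most satellite cells and slows the survivors' progress to division. Pooling would only collect more delayed cells. Normal regeneration does not clear the dose, because proliferation recovers within about four days.

He should repeat the time course with 10 µL of 1.2% solution, delivered lengthwise by microsyringe under anaesthesia and analgesia. A pilot at 18 and 48 hours should include uninjured mice, so that he can divide injured by uninjured counts per muscle. Even then, only a third to a half may remain. Pax7 sections from several levels will confirm the loss and expose missed areas, which call for better needle placement first.

At a cautious 1,800 cells per muscle, his target requires three muscles per sample. He should give cell numbers with his Ki67 percentages and expect roughly a fifth to be cycling. Neither the ideal volume nor the length of the delay is well established, so he cannot simply subtract some hours from his existing results.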